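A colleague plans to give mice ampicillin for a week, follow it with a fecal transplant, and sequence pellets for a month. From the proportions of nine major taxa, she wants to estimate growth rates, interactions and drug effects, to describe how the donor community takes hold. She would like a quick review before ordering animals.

Most people would fit a log-ratio Lotka-Volterra model and read every coefficient. But with large swings in total load, its growth rates can lose all agreement with an absolute-abundance fit while interactions and drug effects hold up. Evidence for that is limited to one mouse dataset, so she should check her own.

She should measure load per sample and calculate the variance of load divided by its mean. Near or above 1, as a rough guide, growth rates go uninterpreted. Whatever the value, she should report only parameters that survive dropping mice and changing penalties, and that match an absolute fit with the reference taxon's parameters subtracted.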